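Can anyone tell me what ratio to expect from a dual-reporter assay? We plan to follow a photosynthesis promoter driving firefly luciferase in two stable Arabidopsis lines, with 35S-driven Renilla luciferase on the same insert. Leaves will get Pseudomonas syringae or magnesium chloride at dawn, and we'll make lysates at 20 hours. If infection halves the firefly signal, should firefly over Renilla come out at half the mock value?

Look at the denominator: it sits in the same cells, and receives the same treatment, as the thing you're measuring. Dividing by a standard removes unwanted variation only if that standard ignores the treatment. Otherwise its response enters your result upside down.

Your standard is 35S output, which can decrease, remain unchanged or increase within about a day in Pseudomonas-infiltrated leaves. Labs differ even with the same plant species and strain, and the reason hasn't been identified, so I can't say what your Renilla will do. If it holds, you'll get 0.5. If it also halves, you'll get 1 and miss the response. If it doubles, you'll get 0.25 and exaggerate it.

Test the reference in the actual 20-hour leaves before trusting the ratio. For both lines, collect untreated, mock and infected tissue, and report each luciferase separately against a reference shown to be stable during infection. Another 35S reporter won't do. Measure both transcripts too, since synthesis or turnover could move the signal. Then divide infected Renilla by mock Renilla. A value near 1 supports using it at that time. Otherwise, normalise firefly to the validated reference, and if both reporters drop, don't assume that the repression is specific to your promoter.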